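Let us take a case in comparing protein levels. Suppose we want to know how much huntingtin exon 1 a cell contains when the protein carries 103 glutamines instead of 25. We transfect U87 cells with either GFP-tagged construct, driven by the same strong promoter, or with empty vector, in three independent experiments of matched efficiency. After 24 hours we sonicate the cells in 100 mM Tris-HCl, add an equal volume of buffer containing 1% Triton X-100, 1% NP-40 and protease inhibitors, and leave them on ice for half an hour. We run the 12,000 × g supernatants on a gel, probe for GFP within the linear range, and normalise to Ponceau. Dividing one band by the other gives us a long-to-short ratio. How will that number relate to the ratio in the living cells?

Let's follow the two proteins from synthesis to the gel. With the same promoter and matched transfection, we make them at roughly similar rates. The Q25 protein stays largely soluble, but Q103 under a strong promoter can nucleate aggregates within hours, and an inclusion can then soak up much of a cell's soluble pool in an hour or so. Our 24 hours is ample. As a rough estimate, a fifth to a half of expressing cells might have inclusions, and these tend to be the highest expressers, so they hold a disproportionate share of the protein.

Could our extraction recover it? We end up with 0.5% each of Triton and NP-40 on ice, whereas polyglutamine aggregates resist even hot SDS. Micron-sized inclusions pellet within minutes at 12,000 × g. Sonication may release smaller fragments, but these mostly stick in the well and miss our band. If we lost 5%, we would hardly care, but a loss of roughly 30–70% is plausible, turning a true ratio of 1 into 0.7–0.3. Ponceau cannot correct this, because it reports bulk soluble protein, and linear detection only measures what reached the membrane.

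So our number will underestimate the long-to-short ratio in the cells, quite possibly by about twofold, and really compares soluble monomer. For total content, we should dissolve unspun lysates of both constructs in concentrated formic acid, dry them, and blot in SDS buffer, checking that the epitope survives and the wells are clear. A filter-trap assay on the pellets would confirm where the missing Q103 went.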